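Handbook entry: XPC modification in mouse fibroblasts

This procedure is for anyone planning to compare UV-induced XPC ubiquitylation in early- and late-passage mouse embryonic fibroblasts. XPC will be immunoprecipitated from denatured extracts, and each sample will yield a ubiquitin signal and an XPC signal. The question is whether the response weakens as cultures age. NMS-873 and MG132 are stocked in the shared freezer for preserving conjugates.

1. Keep both inhibitors out of your starting protocol. In cultured human cells, pretreatment with either suppresses UV-induced DDB2 ubiquitylation, and NMS-873 impairs XPC ubiquitylation too. A similar loss here could hide a difference between passages.

2. Before adopting an inhibitor, split one culture four ways: carrier, carrier plus UV, drug, and drug plus UV. Reports from different labs disagree, and mouse fibroblasts need their own check. Use the dose and timing you intend to use later, because the answer applies to those conditions.

3. Harvest all four at the same interval and lyse them in 1% SDS. Denaturation strips away partners whose ubiquitin could be credited to XPC.

4. Divide each ubiquitin reading by the XPC recovered, then by the corresponding ratio for carrier alone. This corrects for uneven pull-downs and provides a common baseline.

5. Compare the UV-dependent increments, since a dark lane may merely reflect conjugates present before exposure. Allow the inhibitor if the increment holds or grows. If it drops, compare early and late passages without pretreatment.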